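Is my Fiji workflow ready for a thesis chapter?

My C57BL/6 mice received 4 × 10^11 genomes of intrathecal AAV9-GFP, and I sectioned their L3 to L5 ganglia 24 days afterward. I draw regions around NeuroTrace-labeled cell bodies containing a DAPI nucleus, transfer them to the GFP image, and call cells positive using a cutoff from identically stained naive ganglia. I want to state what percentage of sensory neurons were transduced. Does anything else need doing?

Two checks are missing, because your workflow only sees neurons that are still present and still take up NeuroTrace. After a dose like yours, some strongly fluorescent neurons can lose that stain, and satellite cell nodules can take the place of others.

Start by displaying all your regions on an unsaturated GFP image. Look between them for cells above your cutoff that have a neuronal size and outline and a recognizable nucleus. Save these as a Nissl-negative set, keeping uncertain objects apart. Add their number to both the numerator and denominator for that mouse, multiply the fraction by 100, and print your original percentage beside it. How often such cells are missed is not established, and the correction is untested, so readers need both values.

Then have adjacent hematoxylin and eosin slides coded, and score them as unaffected, showing increased mononuclear cells, or containing nodules that replace one or more neurons. Keep these clusters of tiny nuclei out of your neuron totals. If lesions turn up, report the scores and write "of surviving neurons" in your chapter. If both checks are essentially clear, your existing numbers are adequate.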